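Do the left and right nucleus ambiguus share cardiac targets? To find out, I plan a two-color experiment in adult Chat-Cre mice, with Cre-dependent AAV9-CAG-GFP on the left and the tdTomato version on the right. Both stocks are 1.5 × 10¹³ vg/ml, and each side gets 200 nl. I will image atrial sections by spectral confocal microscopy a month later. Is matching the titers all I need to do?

**Best answer:** Match them, but dilute both tenfold first. AAV in this part of the medulla can reportedly make mice abruptly ill two to three weeks after an uneventful operation, so yours might never reach imaging.

Add 1 µl of each stock to its own 9 µl of cold sterile PBS. On each side, make three 50 nl deposits about 300 µm apart along the nucleus, pausing five minutes before each withdrawal. That delivers 1.5 × 10¹² vg/ml × 150 nl × 10⁻⁶, or about 2.3 × 10⁸ vg per side, against your planned 3 × 10⁹.

This advice rests on practical experience, with no established safe limit, and injecting both sides doubles the total. Pilot the actual pair for the full month. Set humane endpoints, check weight, breathing and activity daily, and go lower if mice deteriorate late.

Stain with antibodies that distinguish the reporters, add PGP9.5 to find ganglia, and quench with 0.1% Sudan Black. Confirm that neither color reached the dorsal vagal motor nucleus. If one channel is faint, improve its staining first.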